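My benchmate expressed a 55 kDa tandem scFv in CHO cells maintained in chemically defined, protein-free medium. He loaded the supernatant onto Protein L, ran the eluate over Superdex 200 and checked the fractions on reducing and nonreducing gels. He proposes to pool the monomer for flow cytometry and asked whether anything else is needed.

His plan is sound. When the starting material contains bovine plasma or serum, Protein L eluates can include IgG, albumin–product complexes and a kappa species that coelutes with monomer. Passing an Fc-free product through Protein G then helps by trapping the IgG. His cells grew in protein-free medium, however, so those bovine proteins have no source, and another column would only cost time and product. He should pool the monomer fractions that look intact on his gels, leave out the dimer shoulder, measure the concentration and proceed to staining.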